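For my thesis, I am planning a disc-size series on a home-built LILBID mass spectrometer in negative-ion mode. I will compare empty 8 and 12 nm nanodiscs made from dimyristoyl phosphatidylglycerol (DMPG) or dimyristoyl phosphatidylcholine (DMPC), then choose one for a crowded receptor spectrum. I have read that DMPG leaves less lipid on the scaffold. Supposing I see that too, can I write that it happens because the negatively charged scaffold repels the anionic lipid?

No, offer that as one candidate explanation. The effect itself you can state outright: judged by peak width, DMPG leaves about half as many lipids as DMPC, and 8 nm discs keep a few fewer of each than 12 nm discs.

Charge alone does not predict retention. With dioleoyl chains, PG, PC and phosphatidylserine each leave about 20 per scaffold monomer on 12 nm discs. PC barely notices the chain change, so the likeliest reading is that longer or more unsaturated chains help keep PG attached. Your idea could fit if such chains offset the repulsion. It is also conceivable that the scaffold holds mostly tails, with little help from headgroup bonds, though that offers no reason for DMPG and DMPC to differ. Varying disc size will not decide between these accounts.

To make the measurement solid, follow these steps:

1. Check all four preparations by size exclusion, and treat scaffold trimers or tetramers in the spectra as evidence of poor assembly.
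2. Use 30–50 µM discs in 50 mM ammonium acetate, pH 6.8.
3. Increase the laser energy until scaffold monomers with resolved adducts emerge, and keep it constant throughout.
4. On a mass scale, take full widths at half maximum and compute N = (lipid-bearing monomer width − bare scaffold width) / lipid mass. Each scaffold needs its own bare reference.
5. Describe N as a width-based estimate for empty discs, and add centroid shifts if you want mean loads.

If your spectra agree, you could write: "DMPG left fewer lipids on the scaffold than DMPC, possibly reflecting loss of anionic lipid from negatively charged ions."

For the receptor, check activity and oligomeric state, since changing lipid can change assembly. Masses that nearly coincide may also need isotope labeling or a different scaffold. Keep the "possibly" in your thesis, and use DMPG in the smaller disc if the receptor fits and passes those checks.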